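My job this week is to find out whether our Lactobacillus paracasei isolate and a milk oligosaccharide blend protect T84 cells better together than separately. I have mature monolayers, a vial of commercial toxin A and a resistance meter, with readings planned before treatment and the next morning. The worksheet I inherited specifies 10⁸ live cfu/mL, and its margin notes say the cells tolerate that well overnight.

Tolerance tells me little, because an overdose may show only once toxin arrives. Synergy can be gone above 10⁷ cfu/mL, so I'll build around 10⁵, running every decade from 10³ through 10⁸ with and without the blend, all challenged. Blend-only and toxin-only wells complete the plate. From baseline-normalized resistance, I'll find where the pair's improvement over toxin alone most exceeds the two individual improvements summed. I won't discard wells near pH 5, since they may be protected. That starting density is thinly supported, so I'll verify my peak with a fresh culture.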